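How much does an inhibitor's name tell you about what it will do? Cell biologists measure autophagy, the cell's recycling, by blocking breakdown and counting the fluorescent spots that pile up. Leave the drug on too long, though, and counts change even in mutants that cannot perform autophagy, possibly because other processes are being disturbed.

Cardiac physiologists expect ranolazine to shorten the action potential of mouse heart cells, since it inhibits a sodium current that sustains it. They get lengthening instead, probably through currents nobody has identified. In both cases, the name describes just one of the ways in which the drug can move the measurement.

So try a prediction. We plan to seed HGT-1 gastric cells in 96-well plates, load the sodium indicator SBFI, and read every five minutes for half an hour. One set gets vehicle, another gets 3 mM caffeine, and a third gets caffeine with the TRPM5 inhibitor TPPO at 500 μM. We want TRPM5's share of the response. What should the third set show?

Notice that we have a single heavy dose and a signal with many inputs. Any other input that the drug touches will be counted as its target's doing. Our fluorescence is the spot count or the action potential, and TPPO is the drug taken on trust. That tells you to be doubtful, but the direction you simply have to know: expect about twice the caffeine response. Subtract, and TRPM5's share comes out negative.

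TPPO alone at this dose raises the signal about as much as caffeine, conceivably through other channels, even though TRPM5 knockdown cuts the response by roughly 50–80%. Nicotine also displaces the baseline, and the TRPM4 inhibitor 9-phenanthrol overlaps our indicator's spectrum. Make knockdown your primary test, with qPCR verification and mock and non-targeting controls. Take each group's response as its caffeine ratio over its vehicle ratio, minus one, and report the fraction lost on silencing.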